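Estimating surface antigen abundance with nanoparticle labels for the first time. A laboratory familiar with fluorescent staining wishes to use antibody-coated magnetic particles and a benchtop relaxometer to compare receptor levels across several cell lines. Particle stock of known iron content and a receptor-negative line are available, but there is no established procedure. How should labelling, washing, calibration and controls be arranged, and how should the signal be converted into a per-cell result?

Measure T2 of labelled cells and convert it to particles per cell.

1. Detach without trypsin, block with 1% BSA, and label triplicates of a million cells at 4°C for an hour, mixing gently. Titrate, starting around 5 to 100 µg Fe/mL. One incubation can plateau below saturation, possibly because few particles bind well, so pellet and repeat with fresh particles until specific signal stops rising.
2. Wash three times at 300 g, until the supernatant reads like buffer, then recount.
3. Include unlabelled cells, the negative line, isotype particles, antibody competition and a cell-free tube, all through the same rounds.
4. Calibrate 1/T2 against stock iron added to unlabelled cells, matching volume, temperature and echo spacing. Use 0.5% agarose throughout to prevent settling.
5. Subtract the isotype 1/T2, divide by the slope, multiply by volume, and divide by cell number and iron per particle.

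Report relative abundance, since particles cover multiple receptors. Clustering alters relaxivity, so verify some samples by acid digestion and iron assay, and check the ranking by flow cytometry.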